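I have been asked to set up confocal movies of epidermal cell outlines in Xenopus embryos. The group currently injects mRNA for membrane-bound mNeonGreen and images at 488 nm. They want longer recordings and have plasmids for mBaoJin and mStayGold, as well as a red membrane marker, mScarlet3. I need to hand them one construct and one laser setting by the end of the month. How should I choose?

My first impulse is to take either StayGold and dim the laser, but resistance to bleaching tells me nothing about starting signal. As membrane labels in day-old zebrafish, mStayGold is roughly level with mNeonGreen and mBaoJin is dimmer, although both fade more slowly at the same power. I cannot assume that order in frogs, so I need a measurement in our embryos.

I will give all three green constructs the same tag and codon optimisation, and co-inject each with the red marker to account for injection volume. After imaging at one fixed setting, I will subtract laser-off backgrounds and calculate mean green over mean red, averaged per embryo.

For a candidate that comes out low, our usual power divided by its brightness relative to mNeonGreen is worth trying. I must then see whether the signal recovers and the embryos stay healthy. I will compare fading from equal starting signals, since equal power would flatter the dimmer label.

mStayGold is my first candidate. If its ratio matches mNeonGreen's, I will hand it over with the power unchanged.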